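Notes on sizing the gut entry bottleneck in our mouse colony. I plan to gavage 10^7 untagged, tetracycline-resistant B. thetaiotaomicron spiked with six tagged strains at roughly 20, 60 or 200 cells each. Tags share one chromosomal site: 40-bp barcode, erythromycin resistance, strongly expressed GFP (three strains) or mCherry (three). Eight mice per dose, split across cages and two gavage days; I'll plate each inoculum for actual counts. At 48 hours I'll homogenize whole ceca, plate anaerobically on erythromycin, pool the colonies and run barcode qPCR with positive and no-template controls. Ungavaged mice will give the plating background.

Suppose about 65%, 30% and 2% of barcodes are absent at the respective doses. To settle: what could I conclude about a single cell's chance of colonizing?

Strong GFP or mCherry expression could carry a growth cost, and the six strains need not pay it equally. That would matter if a strain established and was then outgrown so badly that I scored it as absent. However, 48 hours allows only roughly 15 to 25 doublings, over which even a 10% growth rate deficit would leave a lineage about three- to sixfold behind. Each founder should still leave thousands of descendants, and erythromycin removes the untagged majority, so a slower clone would still appear in the colony pool. Since I am scoring only presence, costs of this size will not change the calls.

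The dose response also fits chance loss. If each cell establishes independently with probability p, a barcode given as n cells on average is absent with probability exp(−np), so p = −ln(fraction absent)/n.

At 20 cells, 65% absent gives 0.43 founders per barcode and p of about 0.022. At 60 cells, 30% absent gives 1.2 founders and p of about 0.020. At 200 cells, 2% absent gives 3.9 founders and p of about 0.020.

One probability thus describes a tenfold dose range. Had even one strain been consistently competed out, absence could not have fallen below one in six, or about 17%.

Each dose supplies 48 barcode calls. The top dose rests on about one absence, so the lower two carry most of the information. I will fit all three together using the plated inoculum counts, and expect a 95% interval of roughly 1.5% to 2.7% from sampling alone.

I could conclude that a single gavaged cell has about a 2% chance, or 1 in 50, of founding a lineage present in the cecum at 48 hours in these mice. For the full dose of 10^7 cells, that means roughly 200,000 founders.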